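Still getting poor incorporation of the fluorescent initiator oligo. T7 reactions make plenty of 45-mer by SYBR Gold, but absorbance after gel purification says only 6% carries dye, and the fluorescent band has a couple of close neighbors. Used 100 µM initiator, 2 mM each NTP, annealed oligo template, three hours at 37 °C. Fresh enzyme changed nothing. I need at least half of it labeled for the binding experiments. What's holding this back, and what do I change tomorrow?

GTP is outcompeting your initiator. At 100 µM against 2 mM GTP, you would expect about 5% labeling if both start equally well, which is almost exactly what you got.

1. Set up 10 µL reactions with 1 mM initiator and 0.1, 0.25 or 0.5 mM GTP, leaving everything else unchanged. I'd bet on 0.25 mM to get you past half labeled, although you will make less RNA.
2. Run them on a long 15% denaturing gel and image the dye before staining. Labeled RNA usually runs more slowly, so cutting it away from unlabeled RNA can enrich it further.
3. Scale up the best condition. If yield is low, add another 0.1 mM GTP at 30 and 60 minutes.
4. Recheck labeling by absorbance, correcting for the dye's contribution at 260 nm.

The neighboring bands are probably T7's usual extra one or two nucleotides at the 3′ end. Cut out the main band for now, and order the template strand with two 2′-O-methyl residues at its 5′ end if exact length matters.

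If labeling stays low, check that the initiator matches your template's start site. The fallback is splint ligation of a short dye-labeled RNA to the remainder, which needs a 5′ monophosphate, or simply buying the labeled 45-mer if you only need one construct.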